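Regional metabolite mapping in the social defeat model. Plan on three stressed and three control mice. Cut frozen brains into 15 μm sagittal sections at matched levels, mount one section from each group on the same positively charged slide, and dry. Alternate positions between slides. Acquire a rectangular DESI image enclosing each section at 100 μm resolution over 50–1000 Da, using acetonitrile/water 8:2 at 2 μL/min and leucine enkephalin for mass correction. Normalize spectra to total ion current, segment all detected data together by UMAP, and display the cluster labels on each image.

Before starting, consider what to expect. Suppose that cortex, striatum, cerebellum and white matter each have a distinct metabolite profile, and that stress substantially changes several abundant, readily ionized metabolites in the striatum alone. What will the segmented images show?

A striatal metabolite remains exposed to enzymes until freezing, and again briefly while the section thaws and dries. Labile compounds such as ATP will decay, but paired sections share that interval, and prompt handling is unlikely to erase substantial changes in several abundant metabolites. Once dry, the molecule stays largely in place until the spray extracts it.

It then reaches the detector alongside solvent and slide ions. The rectangular scan also includes bare glass, whose weak spectra are scaled up by total ion current normalization. To distort the anatomy, this background would have to rival the differences between tissue regions. That is plausible at edges and tears, but unlikely within tissue dominated by lipids and metabolites. Bare glass differs so much from brain that it should cluster separately, and shared slides with alternating positions keep background from tracking stress.

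The images should therefore show cortex, cerebellum and white matter as distinct regions with matching labels in both groups, while the striatum most likely takes different labels in stressed and control mice. Coarse clustering could leave these as neighbouring subgroups under one label. One or more background clusters will surround each section, perhaps with a thin rim, and can be masked.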